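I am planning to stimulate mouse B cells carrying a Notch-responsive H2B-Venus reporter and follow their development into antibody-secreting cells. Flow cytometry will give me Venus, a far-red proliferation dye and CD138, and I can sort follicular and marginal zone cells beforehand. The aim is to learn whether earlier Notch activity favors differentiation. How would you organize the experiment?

Your cells will change state while you rely on their stored histone fusion as a record. Among cells that have divided equally, those further toward plasma cells are more often dim, so dilution-corrected brightness can understate earlier signaling. Moreover, around half of marginal zone cells begin dim despite abundant Hes1, and their higher Irf4 and Blimp1 suggest a head start in differentiation.

1. Examine each subset before stimulation. Split bimodal histograms at the valley, and report the dim percentage and bright-peak median.
2. After culture, compare Venus-low frequencies across CD138 levels inside a single dye peak.
3. Assay Hes1 or Dtx1 in dim and bright fractions, remembering that other pathways also regulate them.
4. Grow sorted bright and dim founders separately. With background subtracted, dilution predicts F0/2^n, where F0 is starting fluorescence and n is divisions. Lower readings suggest extra loss, and higher readings suggest fresh synthesis. Skip generations predicted to fall below background.

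The support is correlative and limited to one mouse line. Step 4 is a proposed way to distinguish accelerated loss from preferential differentiation of dim founders.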